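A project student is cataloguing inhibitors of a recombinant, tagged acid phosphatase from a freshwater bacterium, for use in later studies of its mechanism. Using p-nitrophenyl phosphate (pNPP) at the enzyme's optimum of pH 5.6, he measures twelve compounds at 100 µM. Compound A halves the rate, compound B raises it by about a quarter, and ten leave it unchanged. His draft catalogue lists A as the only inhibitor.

**Question 1. Has he shown that the other eleven are not inhibitors?**

No. He has shown only that they do not inhibit at this dose at pH 5.6. The pH that gives the fastest turnover need not reveal inhibition best. A ligand can stimulate an acid phosphatase at its optimum yet inhibit it at pH 8, so B in particular deserves another look. Such reversal rests on very limited evidence and its cause is unestablished, so he must measure each compound's behaviour himself.

**Question 2. What experiment should come next?**

He should test all twelve in both 50 mM sodium acetate at pH 5.6 and Tris at pH 8, each containing 100 mM NaCl, 1 mM MgCl₂ and 0.01% Triton X-100. Any other pH he intends to work at becomes a third condition. He starts with 15 nM enzyme and 1 mM pNPP and establishes linearity in each buffer, increasing time or enzyme where activity is low. He uses compounds at 100 µM, plus 1 mM for soluble, potentially weak ligands.

Timed 60 µL samples go into 100 µL of 3 M NaOH, which makes their colours comparable at 405 nm. After subtracting enzyme-free blanks, he calculates relative activity as the compound rate divided by the vehicle rate at that pH.

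**Question 3. Suppose B gave 1.25 in acid and 0.70 at pH 8. What should he do?**

He should keep it as an inhibitor at pH 8, provided the decrease repeats and exceeds control scatter. Averaging would give nearly 1 and erase both effects. Only compounds that inhibit nowhere are dropped.

He then runs a dose series across pH and varies substrate (S) and inhibitor (I) at pH 8, comparing v = Vmax·S/[Km(1 + I/Ki) + S] with alternative models. He measures Km at each pH, since it affects percentage inhibition, and repeats in another buffer. Because B stimulated, he also checks tag-free protein and examines its assembly by size-exclusion chromatography.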